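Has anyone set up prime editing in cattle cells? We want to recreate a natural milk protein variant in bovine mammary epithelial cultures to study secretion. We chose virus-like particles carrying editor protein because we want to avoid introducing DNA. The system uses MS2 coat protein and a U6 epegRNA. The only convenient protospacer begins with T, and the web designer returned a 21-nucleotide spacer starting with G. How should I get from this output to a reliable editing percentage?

Remove the G that the designer added before you order anything. It is there to help U6 transcription, but it can be expensive in particles, cutting editing by a factor of roughly three to five at some targets. The epegRNA binds Cas9 relatively weakly and tends to be the scarce component. An overhang probably weakens loading further and may slow target opening and nicking, and your cells cannot make more editor to catch up.

1. Use the 20 bases directly upstream of the PAM as your first spacer, leaving the T in place.
2. If you can, make a second with G followed by bases 2–20. Keep the web design as a benchmark.
3. Inspect the vector and oligo overhangs for an automatically supplied G, then confirm the clones by sequencing.
4. Give every version the same nearby silent substitutions, where feasible, to help evade mismatch repair.
5. Put one MS2 hairpin in scaffold stem-loop 2. More copies can lower editing.
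6. Produce and concentrate the versions side by side, and measure particle numbers with a capsid ELISA.
7. Apply matched dose series to replicate cultures and sequence the locus about three days later.
8. Calculate percent editing as 100 × correctly edited reads without indels ÷ all aligned reads. Choose the spacer at doses where editing is still climbing.

Should all versions perform poorly, transfect test cultures with guide plasmid or editor plasmid the day before treatment. Rescue by guide alone indicates a guide shortage. You can then measure loading by RT-qPCR, with primers spanning the spacer and 3′ extension, normalized to particle number.

This advice rests on a handful of targets in cultured cells. Your bovine site may respond differently, and starting bases may not all be transcribed equally well, which is why both 20-mers are worth making.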